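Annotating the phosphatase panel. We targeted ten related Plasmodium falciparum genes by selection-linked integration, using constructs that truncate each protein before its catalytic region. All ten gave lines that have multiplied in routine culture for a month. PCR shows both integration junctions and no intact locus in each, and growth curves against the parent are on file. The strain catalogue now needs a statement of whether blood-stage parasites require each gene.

1. Check for targets lacking integrants. These would remain undetermined, because technical failure can mimic lethality. Every target here yielded a verified line, so that concern does not apply and conditional knockouts are unnecessary.
2. Record all ten as "Dispensable in vitro", citing the PCRs, because parasites multiply with each gene disrupted.
3. List growth rates separately, since a viable mutant can still be slow.
4. Restrict the statement to single disruptions in our asexual cultures, because other stages and combined losses were not tested.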